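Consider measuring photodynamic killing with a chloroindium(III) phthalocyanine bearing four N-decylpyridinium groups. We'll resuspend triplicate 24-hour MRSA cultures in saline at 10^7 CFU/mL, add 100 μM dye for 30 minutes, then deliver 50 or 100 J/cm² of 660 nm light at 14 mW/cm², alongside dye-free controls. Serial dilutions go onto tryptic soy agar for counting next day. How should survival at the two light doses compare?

We would expect more light to kill more cells only if survivors remain, so we should ask what the dye does alone. The indium is tightly bound, but the four decylpyridinium groups resemble the membrane-disrupting antiseptic cetylpyridinium, which acts on staphylococci at low micromolar concentrations. At 100 μM in saline, substantial dark killing is likely, and the roughly one or two hours of illumination add both contact time and singlet oxygen. Dye-free controls cannot separate these effects, so we need time-matched dark controls with dye and a titration down to submicromolar levels. As planned, both doses will probably leave few or no colonies, with no measurable difference between them.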